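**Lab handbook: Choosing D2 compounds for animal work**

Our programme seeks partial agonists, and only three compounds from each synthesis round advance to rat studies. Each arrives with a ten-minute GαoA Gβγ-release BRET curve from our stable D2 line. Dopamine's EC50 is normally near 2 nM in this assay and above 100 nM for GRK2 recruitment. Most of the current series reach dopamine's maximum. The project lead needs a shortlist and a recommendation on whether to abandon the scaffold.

1. **Keep compounds that reach full height.** Dopamine's large potency shift indicates spare receptors, so expect even very weak agonists to give 95-100%. Rejecting them could discard exactly the partial agonists we want.

2. **Run aripiprazole alongside them.** Saturation is not a consistent finding across labs, so verify it here. If this weak agonist matches dopamine, remove GαoA maxima from the selection criteria.

3. **Rank efficacy with Gαi1 or arrestin.** Lower amplification lets plateaus separate. Test to about 10 µM with the maximum free, match read times and control GRK2, because kinetics and kinase levels alter responses.

4. **Calculate bias before using it for selection.** Fit the operational model globally for each pathway, then subtract dopamine's transduction coefficient, log(τ/KA), from each compound's. Require a significant difference between pathways and check a second G protein, because unequal plateaus can arise without bias.

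5. **Choose the shortlist and judge the scaffold from the less amplified data.** A compound that fills the GαoA sensor's range may still act partially in rat tissue.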